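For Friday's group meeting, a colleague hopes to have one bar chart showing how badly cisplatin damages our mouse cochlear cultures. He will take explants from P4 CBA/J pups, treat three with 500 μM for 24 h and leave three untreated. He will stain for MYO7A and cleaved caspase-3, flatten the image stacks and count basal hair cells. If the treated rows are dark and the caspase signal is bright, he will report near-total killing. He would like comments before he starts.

The images he anticipates are likely, but they would not show killing. In these explants, a day of 500 μM cisplatin makes MYO7A barely detectable while nearly all basal hair cells stay in place, with normal nuclei and no cleaved caspase-3. The bright caspase signal comes from supporting cells, and flattening the stack would make it look like confirmation of hair cell death.

The essential change is to count by phalloidin and intact nuclei. I would revise the work as follows.

First, he should raise the numbers to at least four organs per condition. He should also add a parallel treated set that spends a further 24 h without drug. MYO7A staining returns almost fully in that time, probably because the drug suppresses protein synthesis and the cells can replace the protein once it is withdrawn.

Second, he should fix for 25 min in 3% formaldehyde and block for 1 h in PBS containing 1% BSA, 3% donkey serum and 0.2% saponin. Anti-MYO7A at 1:100 and anti-cleaved caspase-3 at 1:200 go on overnight. Secondaries at 1:100 and 0.25 μM phalloidin follow for 1–3 h, and then Hoechst.

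Third, he should collect confocal stacks, including MYO7A at high gain, and keep them unflattened. Side views will let him place each caspase signal in the hair cell layer or the supporting cell layer.

Fourth, he should work along 100 μm of basal turn in each organ, finding each hair cell by phalloidin and following it down to its nucleus. A cell with an intact nucleus counts even if its MYO7A channel is blank.

These counts establish that the cells are present, without showing that they function. Friday's chart should therefore be labelled "hair cells remaining" and plot the structural counts for untreated, treated and washout explants, which he should expect to be similar.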